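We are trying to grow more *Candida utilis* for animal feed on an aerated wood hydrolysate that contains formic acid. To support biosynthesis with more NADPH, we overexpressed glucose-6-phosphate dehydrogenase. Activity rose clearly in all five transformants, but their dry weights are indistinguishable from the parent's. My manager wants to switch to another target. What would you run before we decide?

Final biomass records a construct's benefit minus its cost, so unchanged weight can conceal both. Extra NADPH sometimes raises reactive oxygen species (ROS), particularly when formate is already obstructing respiration. Other labs see ROS fall with added supply, so treat this as a hypothesis for your hydrolysate.

Set up four groups of flasks: parent and engineered yeast, each with 10 mg/L butylated hydroxytoluene or its acetone carrier alone. Use at least three clones, passage repeatedly, and cut the dose if it slows the parent.

Divide the engineered-to-parent weight ratio under protection by the unprotected ratio, and compute a confidence interval using logarithms. Keep the construct if this quotient clearly exceeds one and the protected transformants outweigh the protected parent. A shared improvement doesn't count.

Also stain with 20 µM dichlorofluorescin diacetate for 30 minutes, normalizing to optical density. Unrelieved ROS makes a negative inconclusive, whereas low ROS without a gain justifies looking elsewhere. Verify a positive by preculturing for six hours with 10 µM menadione to induce defenses, then try adding glutathione reductase.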